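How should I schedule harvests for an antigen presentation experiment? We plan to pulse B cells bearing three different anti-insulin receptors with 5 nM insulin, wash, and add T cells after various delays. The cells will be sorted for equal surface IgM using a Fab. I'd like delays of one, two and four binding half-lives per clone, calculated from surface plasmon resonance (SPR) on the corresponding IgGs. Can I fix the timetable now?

Most people would ask first about unequal receptor numbers, but your sort takes care of that. I'd look at where the half-lives come from. You are timing one version of a protein with a clock borrowed from another, and a rate measured in one construct and setting needn't hold when both change.

Your clock comes from soluble IgG, whereas membrane IgM will be holding the insulin. An anti-insulin clone that looks somewhat weaker by SPR can retain antigen much longer on cells than its apparent better. This rests on few clones, and nobody knows why it happens, so there is no correction factor. A sample labeled "four half-lives" might still be well loaded, and you would credit that clone with presenting efficiently from very little antigen. If it lets go sooner than predicted, you'd make the opposite mistake.

Hold off on the timetable, because soluble affinity can put B cell receptors in the wrong order even at matched expression and with a monomeric antigen. First titrate singly biotinylated insulin on each population, from 0.1 nM to saturation, with a nonbinding receptor for background. The corrected signal at 5 nM, divided by that at saturation, estimates your starting load. Next, load labeled insulin, add excess unlabeled insulin, and sample over time at your intended temperature, with internalization blocked so that uptake doesn't distort the decay. Fit signal = background + amplitude × exp(−koff × t), and space each clone's harvests at one, two and four times its own 0.693/koff.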